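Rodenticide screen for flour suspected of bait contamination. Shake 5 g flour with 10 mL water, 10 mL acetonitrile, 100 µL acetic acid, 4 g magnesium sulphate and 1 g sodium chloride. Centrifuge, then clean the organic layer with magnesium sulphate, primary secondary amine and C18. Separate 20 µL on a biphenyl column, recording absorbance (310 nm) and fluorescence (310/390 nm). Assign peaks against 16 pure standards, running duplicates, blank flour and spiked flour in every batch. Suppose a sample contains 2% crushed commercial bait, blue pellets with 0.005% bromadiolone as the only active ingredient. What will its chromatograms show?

Bait at 2% with 0.005% active ingredient gives 1 mg of bromadiolone per kg of flour. The 5 g portion therefore holds 5 µg, which at full recovery makes about 0.5 µg/mL in the acetonitrile and puts 10 ng on the column. Bromadiolone is a 4-hydroxycoumarin that absorbs near 310 nm and fluoresces near 390 nm, so this amount is within reach of both detectors. The amine sorbent can retain some of it, although the acetic acid limits that loss and the spiked flour measures it.

The portion also contains 100 mg of pellet, so could the blue dye or other ingredients hide or imitate the peak? They would have to survive the cleanup, elute with one of the standards and respond at the same wavelengths. Sulphonated blue dyes favour the aqueous layer and bind strongly to the amine sorbent, and any remainder would elute well before hydrophobic bromadiolone. Insoluble pigments are spun down with the solids. Blue colourants also absorb mainly around 600 nm and are unlikely to emit appreciably at 390 nm. The rest of the pellet is mostly cereal with some fat or wax, a small addition to 5 g of flour and the kind of material the sorbents remove. Interference with the assignment is therefore unlikely.

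The chromatograms will show bromadiolone at the retention time of its standard, as a clear fluorescence peak with a modest matching absorbance peak. If the column separates its diastereomers, it will appear as a close pair, as will the standard. Duplicates should agree, and the peak will be absent from blank flour. Apart from early polar material and the usual flour background, there should be little else. The sample will read positive for bromadiolone alone, at about 1 mg/kg after correction for recovery.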